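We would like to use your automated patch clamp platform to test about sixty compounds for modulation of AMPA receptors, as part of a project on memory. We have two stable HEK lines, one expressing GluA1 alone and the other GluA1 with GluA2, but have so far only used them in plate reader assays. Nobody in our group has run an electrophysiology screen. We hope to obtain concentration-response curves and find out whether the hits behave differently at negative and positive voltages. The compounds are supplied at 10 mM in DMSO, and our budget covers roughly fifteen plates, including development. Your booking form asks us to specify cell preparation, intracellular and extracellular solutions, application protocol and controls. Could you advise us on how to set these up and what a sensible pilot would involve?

I'd allocate three plates to a pilot, four to screening, six to concentration-response and voltage tests, and two to repeats. This assumes 384-well plates, so confirm the format before booking.

Harvest cells at 60 to 80% confluence with Accutase and resuspend at roughly 0.5 million per ml, aiming for single cells with over 90% viability. Start with an external solution of (in mM) 140 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 5 glucose and 10 HEPES, pH 7.4. For the internal, use 110 CsF, 10 CsCl, 10 NaCl, 10 EGTA and 10 HEPES, pH 7.2, with 0.1 spermine added fresh to preserve rectification. Wash out any high-calcium seal enhancer before recording.

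Hold at −60 mV and record two brief glutamate applications, separated by a wash and a minute or two of recovery. Preincubate with compound for two minutes, then apply both together. AMPA receptors desensitise faster than most platforms exchange solution, so compare responses with and without 100 µM cyclothiazide. It helps when seeking inhibitors but can mask potentiators, so omit it from the screen if those are your goal.

Use the first pilot plate to check seals and responses to 3 mM glutamate, the second for glutamate concentration-response and current-voltage curves, and the third for a mock screen. Include matched DMSO, cyclothiazide and 10 µM NBQX controls on every plate. Aim for at least 60% usable wells, under 20% rundown and a Z′ near 0.5. Multi-hole wells help if currents are small.

Check that the GluA1/GluA2 line gives a nearly linear current-voltage curve, assuming edited GluA2. Strong rectification suggests GluA1 homomers, which would blur your comparison.

Then screen at 10 µM (0.1% DMSO), with at least four usable wells per compound per line. Retest hits at eight half-log concentrations up to 30 µM, keeping DMSO at 0.3% throughout, at −60 and +40 mV. Please include your plate reader results and the flip/flop variants with the form, since cyclothiazide works best on flip.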